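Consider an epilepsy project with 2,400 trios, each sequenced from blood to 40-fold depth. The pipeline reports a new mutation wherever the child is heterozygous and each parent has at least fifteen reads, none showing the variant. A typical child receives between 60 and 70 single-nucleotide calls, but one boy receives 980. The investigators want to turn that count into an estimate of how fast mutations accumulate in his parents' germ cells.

Estimate nothing until you have checked whether his calls concentrate where one parent has lost heterozygosity. The reason follows from how reads are sampled.

A heterozygous parent supplies about 20 reads per haplotype. If a fraction f of blood cells has deleted the transmitted haplotype, its expected read count becomes 20(1 − f), and total depth becomes 20(2 − f). At f = 0.95, depth is 21, which passes, while the chance of seeing no variant read is about exp(−1), or 37%. Roughly a third of the variants unique to that segment could therefore look new. The boy carries them at fractions near 0.5 in every tissue, so validating them in him settles nothing.

The procedure follows from this.

1. Because true counts rise with age, fit b0 + b1 × paternal age + b2 × maternal age by identity-link negative binomial regression. Identify outliers from studentized residuals, using a t distribution with 2,397 degrees of freedom and P < 0.05/2,400.
2. Because a deletion is local and hypermutation is genome-wide, map every outlier's calls. This is the decisive step.
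3. Because one haplotype nearly disappears, seek a parent whose heterozygous-to-homozygous ratio within the cluster is below other samples', with scattered alternate reads at rejected sites. Copy-neutral loss should do this without lowering depth.
4. Because the loss is somatic, resolve doubts by finding the variants heterozygous in another parental tissue. Many should be catalogued polymorphisms, unless already filtered.
5. Because other regions are unaffected, recount outside the cluster. An age-appropriate remainder gives no evidence of faster germline mutation.
6. Because extreme counts distort the regression, repeat it without artifactual and low-quality trios.

Regional loss cannot generate a dispersed excess. For those, significant parental skew from the usual 77% paternal share suggests germline origin, so investigate signatures, preconception chemotherapy and biallelic repair defects. Even phasing with excess allele fractions below 0.4 suggests postzygotic origin.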